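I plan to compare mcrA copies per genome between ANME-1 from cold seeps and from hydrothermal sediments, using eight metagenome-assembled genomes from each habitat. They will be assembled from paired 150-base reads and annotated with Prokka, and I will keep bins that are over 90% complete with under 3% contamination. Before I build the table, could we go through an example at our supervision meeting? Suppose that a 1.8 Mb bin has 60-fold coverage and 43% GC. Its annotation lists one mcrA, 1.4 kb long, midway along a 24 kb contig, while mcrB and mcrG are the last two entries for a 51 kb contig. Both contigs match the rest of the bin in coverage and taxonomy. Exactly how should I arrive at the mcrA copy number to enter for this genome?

Counting Prokka entries gives one, but that counts what was assembled and binned. Completeness above 90% does not guarantee that any particular gene is present.

The arrangement matters here because mcrA normally lies directly after mcrG in an operon. Your mcrB and mcrG reach the end of a contig's annotation, just where mcrA might follow. The annotated mcrA cannot be that immediate continuation, since it has about (24 − 1.4)/2 = 11.3 kb of other sequence on each side.

It could be a contaminant, but matching coverage and taxonomy argue against that, and 1.4 kb is too long for a trivial spurious hit. Two readings remain: the genome has a single mcrA separated from its partners, or it has that separate copy plus an operon copy lost at an assembly break. Similar copies can cause such breaks with short reads. Average contig coverage cannot distinguish these readings, because one gene barely affects it.

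I would therefore map the original reads back and establish what follows mcrG. Check its orientation and any unannotated downstream sequence, then extend the contig using read mates and the assembly graph. Count each mcrA locus with distinct flanking sequence once. If mcrG leads into an mcrA with different neighbours from the annotated one, enter two. If it leads into unrelated sequence and there is no excess mcrA depth, enter one.

As a cross-check, compare depth over mcrA itself with the 60-fold background. Two near-identical copies should approach 2 × 60 = 120-fold, although a divergent second copy might not map there.

I lean towards two copies, with only moderate confidence because a split operon is possible. Until the reads settle it, record this genome as "one assembled, possible second copy unresolved", and apply the same rule to all the bins so that assembly differences do not masquerade as a habitat effect.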